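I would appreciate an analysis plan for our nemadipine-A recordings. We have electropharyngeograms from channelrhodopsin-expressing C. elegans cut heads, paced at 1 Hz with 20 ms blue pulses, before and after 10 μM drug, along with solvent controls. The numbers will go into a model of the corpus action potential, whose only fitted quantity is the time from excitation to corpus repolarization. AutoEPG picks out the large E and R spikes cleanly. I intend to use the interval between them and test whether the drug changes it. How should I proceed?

E-to-R can mislead when it stands in for the length of the entire pump. It ends before the terminal bulb repolarizes, so a claim of unchanged pump duration needs the later r spike or grinder video. The L-type antagonist nemadipine-A can lengthen paced wild-type pumps by those measures with little change in E-to-R. Your model, however, takes only the time to corpus repolarization, which is precisely what R marks. Go ahead with the interval you chose.

1. Remove the first five pumps from every train, and confirm that the remaining pumps follow the flashes one for one.
2. Run AutoEPG with identical settings on all recordings.
3. Inspect a sample of the marks without knowing the treatment. E should lie roughly 8 ms after the light comes on, so correct any mark placed on the earlier photocurrent peak. R should sit on the large spike of opposite polarity.
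4. Compute t(R) − t(E) for each pump. Apply the same exclusion rules throughout, and report how many pumps you retain.
5. Average within each head before and after treatment, and subtract to obtain one change per head. Your sample size is the number of heads.
6. Compare those changes between drug and solvent groups with a two-sided test, since a channel antagonist need not shorten the interval. Give the estimated difference and its confidence interval.
7. Fit the model to the measured intervals, stating the genotype and pacing rate, because both can affect the response.

Results with this drug are mixed across laboratories, so check that your estimate holds across your own recording days. Describe the outcome as the time from excitation to corpus repolarization. If it shows little change and the confidence interval is narrow, that is a sound answer to your question, and you can use it in the model as it stands.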